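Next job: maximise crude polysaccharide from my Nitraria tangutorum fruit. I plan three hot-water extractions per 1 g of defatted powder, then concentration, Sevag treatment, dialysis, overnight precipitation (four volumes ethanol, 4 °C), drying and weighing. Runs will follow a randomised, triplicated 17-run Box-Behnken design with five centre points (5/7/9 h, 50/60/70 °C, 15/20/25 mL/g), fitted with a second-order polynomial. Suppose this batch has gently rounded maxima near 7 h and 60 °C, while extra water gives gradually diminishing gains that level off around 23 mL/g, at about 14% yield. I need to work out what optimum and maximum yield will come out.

The fit should give an optimum near 7 h, 60 °C and 23–24 mL/g, with a maximum crude yield of about 14%, or roughly 140 mg per gram of powder.

Time and temperature both have gently rounded peaks near the centre of the design, which a quadratic describes well. The water response is a plateau, so could a parabola through only three levels distort it? That would matter if there were a sharp peak between levels or a long extrapolation, and neither applies. As a rough illustration, yields of 12.5, 13.8 and 14.0% at 15, 20 and 25 mL/g give a fitted peak of about 14.06% at 23.4 mL/g. That overshoot is smaller than the likely scatter from precipitation and weighing.

The model may draw a slight downturn towards 25 mL/g where the true response is flat, but anywhere in that region gives practically the same yield. I'll use 7 h, 60 °C and about 23 mL/g, and expect confirmation runs close to 14%.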